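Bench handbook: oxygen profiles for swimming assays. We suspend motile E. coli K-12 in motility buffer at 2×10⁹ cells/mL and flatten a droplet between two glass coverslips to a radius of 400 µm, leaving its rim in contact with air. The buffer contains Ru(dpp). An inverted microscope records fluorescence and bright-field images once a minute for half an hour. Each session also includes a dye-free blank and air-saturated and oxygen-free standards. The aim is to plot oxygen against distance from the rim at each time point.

The usual approach is to convert intensity to oxygen across the whole droplet, and its flaw appears when the centre runs out of oxygen. Cells there stop swimming, sink and dim the dye from below, which reads as extra oxygen. Well-mixed standards lack this sediment, so such a core must be outlined in every frame, excluded from conversion and labelled as inferred anoxic.

Our suspension, however, holds only 2×10⁹ cells/mL in buffer. That is too dilute to exhaust the oxygen in a droplet this size, so the usual conversion is right.

1. Confirm how far oxygen reaches, because this decides whether a core can form. The penetration length is L = √(D·c_sat/(k·n)), where D is oxygen diffusivity, c_sat its saturation concentration, k uptake per cell and n cell density. In buffer, L is roughly 300 µm at 8×10¹⁰ cells/mL. Our fortyfold lower density gives about 1.9 mm, far beyond the 400 µm radius.

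2. Look through the bright-field images, since they offer a check that does not depend on the dye. Expect no dense central patch.

3. Subtract the blank from the samples and standards, because background light distorts intensity ratios.

4. Average intensity by distance from the rim, all the way to the centre, to reduce noise. Flag any dense band at the air interface, as it may scatter light.

5. Divide by the air-saturated signal to obtain F = I/I_air. Treat the oxygen-free standard likewise to obtain F₀, so that both share a scale.

6. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1) throughout the droplet. This assumes linear Stern–Volmer quenching, so use an empirical curve if intermediate standards depart from it.

7. Plot the full profile for each frame. Do not pin the rim to saturation, because slow transfer across the interface can keep it lower.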